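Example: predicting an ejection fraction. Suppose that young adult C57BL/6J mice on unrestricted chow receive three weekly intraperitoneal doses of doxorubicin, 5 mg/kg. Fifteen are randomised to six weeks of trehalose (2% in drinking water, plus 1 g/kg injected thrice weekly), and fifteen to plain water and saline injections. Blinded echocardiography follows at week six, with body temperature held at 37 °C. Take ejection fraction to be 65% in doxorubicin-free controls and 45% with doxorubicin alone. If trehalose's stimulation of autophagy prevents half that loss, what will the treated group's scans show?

I start with a loss of 20 percentage points, half of which is 10, and ask whether anything between the dose and the scan would distort that recovery.

Much of the swallowed trehalose will be split into glucose by intestinal trehalase, and some will be left for gut bacteria. The injected portion bypasses the gut and reaches the circulation, although some is then hydrolysed or lost in urine. These losses affect how much reaches the heart, but the premise already specifies the protection achieved.

Could the glucose, or extra drinking of sweet water, improve function separately? A mouse drinking roughly 4 mL daily takes in 80 mg of trehalose, or about 0.3 kcal, against roughly 10 to 12 kcal from chow. The injections average only about 10 mg more per day. That is around 3% of energy intake in animals free to adjust their eating, far too little to plausibly shift ejection fraction by several points. Both groups have water freely available, the comparison group gets saline injections, and modest extra fluid will be excreted. It would take substantial, lasting dehydration in one group to alter cardiac loading enough, and nothing here suggests that at week six.

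Next, preserved muscle has to become a measured number. Ejection fraction is the share of end-diastolic volume expelled, with the remainder left in the ventricle, so a smaller heart after doxorubicin does not in itself change the ratio. Cooling or deep anaesthesia could depress contraction by several points, but temperature is held at 37 °C, and I see no reason for anaesthetic depth to differ systematically under blinded scanning.

I therefore expect the treated group to average an ejection fraction of about 55%, with less blood remaining at end-systole, which is 10 points above doxorubicin alone and 10 below healthy controls.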